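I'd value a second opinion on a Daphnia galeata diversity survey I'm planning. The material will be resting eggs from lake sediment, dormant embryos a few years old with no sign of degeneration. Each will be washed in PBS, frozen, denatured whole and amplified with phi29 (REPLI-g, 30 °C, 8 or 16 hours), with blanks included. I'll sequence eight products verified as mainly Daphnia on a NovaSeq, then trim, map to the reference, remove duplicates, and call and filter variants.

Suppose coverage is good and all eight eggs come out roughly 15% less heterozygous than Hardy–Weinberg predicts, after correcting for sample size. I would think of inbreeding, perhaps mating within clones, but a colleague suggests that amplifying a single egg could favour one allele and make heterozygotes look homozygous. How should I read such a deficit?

If this survey wrongly concluded that the population was inbred, allele dropout would be a natural suspect, since neither clean blanks nor mainly Daphnia reads show that both alleles amplified. Dropout is serious when phi29 starts from one or a few genomes, because chance early priming or damage can decide which allele dominates. A resting egg, however, is an embryo arrested at roughly a thousand or more cells. With that many copies of each allele, chance differences average out. Coverage may vary between regions, but losing 15% of heterozygotes at well-covered sites would require only a handful of usable templates. That is unlikely in young, intact embryos, especially in all eight.

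The controls also cannot check the Hardy–Weinberg expectation itself. Sediment can pool eggs from differentiated lineages, including relatives that hybridise with D. galeata, creating a deficit without inbreeding. This would require differentiation of roughly FST = 0.15, which is large for a few years of one population but possible with mixed lineages. Such a mixture should be visible in genotype clustering.

Mating within clones also makes a specific prediction. It is genetically selfing, so one round halves an offspring's heterozygosity. An average deficit of 15% could come from two or three selfed eggs among eight, but a 15% deficit in every egg fits milder shared parental ancestry or population structure better.

The deficit should therefore be read as most likely biological, with amplification bias an unlikely cause. Allele fractions centred on one half, and a deficit that persists at high depth, would support that reading. Long runs of homozygosity would indicate inbreeding, while distinct genetic clusters without such runs would indicate pooled lineages. Mating within clones should be invoked only for eggs that have lost about half their heterozygosity or more.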